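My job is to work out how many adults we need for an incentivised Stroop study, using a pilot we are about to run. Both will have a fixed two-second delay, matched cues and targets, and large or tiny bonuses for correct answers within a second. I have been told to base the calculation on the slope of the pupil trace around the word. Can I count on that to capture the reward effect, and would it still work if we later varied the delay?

For our present design, yes. Larger performance-dependent rewards steepen dilation around the word, and the effect is moderate to large. Pre-target size against a pre-cue baseline shows no reward effect, so powering on that would suggest an enormous sample or persuade us to abandon a sound study. Choosing the outcome is my biggest decision.

First, I will clean out blinks, align the pilot trials to word onset and make one average trace per person per bonus. I will fit a straight line to each from −700 to +300 ms.

Second, I will subtract each person's tiny-bonus slope from their large-bonus slope. The mean of those differences divided by their standard deviation gives the paired effect size, d.

Third, I will refit with the window stopping at onset. If the difference holds, it comes before the word and I can keep the full window. If it relies on the last 300 ms, I will inspect our target matching before calling it preparation.

Fourth, for 80% power in a two-sided paired test at 0.05, I need roughly n = 7.85/d² + 2 people. Small pilots estimate d loosely, so I will use the smaller of our estimate and a moderate value of 0.5. That value gives about 34 usable participants, before allowing for lost recordings.

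I need no theory about rate to justify this. Size in the first 50 ms, against the half second before the word, detects the effect as well.

Varying the delay is another matter, because nobody has established that slope keeps its advantage then. That version would need its own pilot with both measures reported. I will keep the delay at two seconds and set recruitment from the slope differences.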